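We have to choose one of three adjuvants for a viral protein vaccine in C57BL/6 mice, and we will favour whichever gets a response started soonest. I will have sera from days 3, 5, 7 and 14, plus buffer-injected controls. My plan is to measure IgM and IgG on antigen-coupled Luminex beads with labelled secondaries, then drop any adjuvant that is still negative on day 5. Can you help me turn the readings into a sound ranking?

Your ranking depends on believing a day 5 negative, so settle the serum preparation first. In mouse bead assays, unheated serum gives signals some two- to tenfold too low at 1:20. Faint IgM disappears while strong sera still read positive, so you could discard an adjuvant that has already started a response. Titrating won't protect you, because dilution recovers plentiful IgG but not faint IgM.

Give every serum, including the buffer controls, a single 30-minute incubation at 56°C to inactivate complement, and assay at 1:20. Build separate IgM and IgG cutoffs from those heated controls. Cutoffs rise with heating, so an older unheated value could credit an adjuvant with a response it never produced.

Results vary between labs, so start by putting some day 3 and day 5 sera and controls on one plate, both heated at 1:20 and unheated at your normal dilution. If heating distinguishes early sera from matching controls more clearly, your normal method is missing signal.

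Rank the adjuvants by first positive day in heated serum, and apply your day 5 rule to those readings.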